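Organisms enter an experiment already shaped by their previous surroundings. A predatory bug that receives rich food on alternate two-day periods eats far fewer poor prey in between than a bug given nothing better. It probably lives on reserves, so prey requirements calculated from one regime are wrong for the other.

Similarly, a Bordetella respiratory mutant fails in defined broth when taken from blood agar, but thrives when taken from a solid form of the broth. The mechanism is unknown. In neither example can performance be quoted without stating what came before.

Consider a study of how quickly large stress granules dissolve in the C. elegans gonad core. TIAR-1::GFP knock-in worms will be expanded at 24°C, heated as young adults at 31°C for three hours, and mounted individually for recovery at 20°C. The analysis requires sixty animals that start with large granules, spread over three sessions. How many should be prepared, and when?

The calculation needs a response rate, and such rates depend on preparation, because physiological states persist after transfer. Here the expansion temperature takes the place of the earlier meal or agar. Borrowing the usual rate of about 85% would suggest 24 worms per session, but this plan would probably yield two usable animals or fewer.

Rearing at 24°C cuts the frequency of large core granules below 10%, possibly through acclimation, although oocyte granules and heat-shock reporter induction persist. The schedule should therefore be built around growth at 20°C from hatching, since a brief intermediate step like the bacterium's is not known to suffice. Plate L1 larvae about three days ahead, pick mid-L4s after roughly two days, and heat 18–20 hours later. With that rearing, thirty worms per session should supply the twenty required and allow for mounting losses.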